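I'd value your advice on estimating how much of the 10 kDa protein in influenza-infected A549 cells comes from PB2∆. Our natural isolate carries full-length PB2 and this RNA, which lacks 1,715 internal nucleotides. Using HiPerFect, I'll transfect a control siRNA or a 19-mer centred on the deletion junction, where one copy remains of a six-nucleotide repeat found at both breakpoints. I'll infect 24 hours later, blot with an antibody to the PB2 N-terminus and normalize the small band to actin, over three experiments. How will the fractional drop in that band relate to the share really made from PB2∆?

An siRNA finds its target through the seed, guide positions 2 to 8, and cuts opposite positions 10 and 11, but efficient cutting generally needs pairing out to about position 16. It acts on the mRNA, while the encapsidated genomic RNA is largely protected.

That makes me wonder about full-length PB2, which contains both halves of your target. With the six-nucleotide repeat in the middle, each breakpoint matches about 12 or 13 of the 19 bases, assuming no further chance matches. One site lacks proper seed pairing. The other has the seed and centre but loses the last six or seven bases, so it should be cut poorly, and seed-only repression within a coding region is usually weak. The sites are about 1,700 nucleotides apart and can't act as one target. I'd expect full-length PB2 to be largely spared, and your N-terminal antibody will show that band on the same blot.

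So the fractional drop should be roughly the share made from PB2∆ multiplied by the fractional knockdown of its mRNA. Because the siRNA is present before infection, there is no old protein to wait out. For example, with 80% knockdown, a 60% drop implies a share of about 75%, and a band made entirely from PB2∆ would still retain about 20% of its signal.

Read the drop as a minimum estimate of the share, and divide by the measured PB2∆ mRNA knockdown to approximate the actual figure.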